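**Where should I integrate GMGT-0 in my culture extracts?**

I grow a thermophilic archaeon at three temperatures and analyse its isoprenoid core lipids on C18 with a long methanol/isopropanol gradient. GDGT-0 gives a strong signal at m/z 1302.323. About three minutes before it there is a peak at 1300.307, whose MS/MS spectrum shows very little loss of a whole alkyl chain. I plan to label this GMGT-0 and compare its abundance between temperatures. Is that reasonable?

Yes, go ahead. A few minutes before GDGT-0 is where GMGT-0 belongs in reversed phase.

Expecting a bridged lipid to run early causes trouble when people extend the rule to branched tetraethers, since brGMGT-1a can turn up just after brGDGT-1a. Your compounds are archaeal isoprenoids, for which early elution is the established behaviour, so you have no reason to move the window.

Your spectrum supports the label as well. GDGT-1 has the same formula as GMGT-0, but it would readily give up an alkyl chain on fragmentation. Linking the two chains suppresses that pathway, which matches what you see.

Integrate the early peak with the same narrow mass tolerance and baseline rules in every culture. Include the ammonium and sodium adducts alongside the protonated molecule if they appear, and normalise to your internal standard and biomass. You can then compare the three temperatures directly. If you also report GMGT-0 relative to GDGT-0, call it a peak area ratio unless you have response factors.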